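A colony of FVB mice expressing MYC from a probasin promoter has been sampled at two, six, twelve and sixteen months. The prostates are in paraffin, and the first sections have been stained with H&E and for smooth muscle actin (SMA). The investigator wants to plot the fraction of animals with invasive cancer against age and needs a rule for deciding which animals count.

Count an animal as having unequivocal carcinoma only if glands infiltrate stroma or fat and entirely lack basal staining for keratin 5 or p63. This rule follows from how the lesions develop.

A gland starts with a basal cell layer inside a muscle sheath. Prostatic intraepithelial neoplasia (PIN) grows within both. As it becomes cribriform, the muscle often largely disappears, while some basal cells persist. Buds then push into stroma, and eventually infiltrating glands have no basal cells.

At any age, therefore:

Unsheathed lesions = unsheathed in situ lesions + apparent microinvasion + unequivocal carcinoma.

SMA alone measures the sum, shifting the cancer curve too early. Requiring stromal entry removes the first term. Requiring infiltrating glands with complete basal loss isolates the third. Plot the second separately.

A thin section can miss sparse cells, so absence needs confirmation at another level, with benign glands staining positively. Nuclear grade cannot replace this test, because atypia falls between PIN and microinvasion.

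This sequence rests on descriptive evidence. Measure how much it matters in your colony by scoring a pilot batch with and without basal stains.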